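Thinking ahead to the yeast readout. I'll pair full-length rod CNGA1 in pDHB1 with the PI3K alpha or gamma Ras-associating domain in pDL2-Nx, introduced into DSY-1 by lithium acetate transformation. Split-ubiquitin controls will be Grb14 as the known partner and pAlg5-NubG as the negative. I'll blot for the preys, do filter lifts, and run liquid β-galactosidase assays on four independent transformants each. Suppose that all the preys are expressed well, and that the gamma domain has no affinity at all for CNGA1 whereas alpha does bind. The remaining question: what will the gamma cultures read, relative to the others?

Let's draw what makes the signal. CNGA1 carries Cub and a transcription factor, and the prey carries NubG. Because NubG has little affinity for Cub, the factor is efficiently released to switch on lacZ only when something holds the two halves together.

That depends on the bait staying out of the nucleus, so we should ask whether a mammalian channel might fail to enter yeast membranes. CNGA1 has six transmembrane segments, and pDHB1 adds the yeast Ost4 membrane anchor at its N terminus. A soluble, cytosolic fusion is therefore unlikely. The channel may well stay in the endoplasmic reticulum, but that is sufficient, because its C terminus still faces the cytosol. If some bait were clipped and released the factor anyway, that background would appear with every prey, including Alg5-NubG. It would have to approach the binding signal to hide the contrast, and we have no particular reason to expect that.

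Next, does background really cancel between gamma and our negative control? Alg5 is a membrane protein, whereas gamma is a soluble domain, so their abundance and chance encounters with the bait will differ. A well-expressed soluble prey could give somewhat more background, although Alg5 has the advantage of sharing a membrane with the bait. Gamma might also meet yeast Ras, but weak binding to Ras would not hold it against CNGA1. These effects could shift the baseline modestly, but are unlikely to mimic a bound partner. We also have alpha as a closely matched comparison, with the same vector and type of domain.

We should expect the gamma cultures to read at or near the Alg5-NubG background, clearly below alpha and Grb14, with white or only faintly blue filter lifts. The liquid values need not be zero or exactly equal to the negative control. With gamma expression confirmed on the blot, we would report no detectable interaction with CNGA1.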